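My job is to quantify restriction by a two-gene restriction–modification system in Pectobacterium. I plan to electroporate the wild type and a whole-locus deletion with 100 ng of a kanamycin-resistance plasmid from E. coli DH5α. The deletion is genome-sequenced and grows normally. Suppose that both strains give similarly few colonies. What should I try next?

Most people would suspect a faulty deletion or a stray mutation, but the genome sequence answers that. What bothers me is that a colony count can't tell me what stopped the missing plasmids. When a backup delivers the same outcome, the part removed gets too little credit. Human cells lacking the chaperone COSMC can still stain weakly for the sugar structure that supposedly requires it, probably because a related chaperone fills in.

My deletion also removes the methyltransferase, and losing methylation can derepress a Type IV nuclease, which cuts methylated DNA. DH5α plasmid carries Dcm marks, so it could be destroyed while the mutant's chromosome goes unharmed. I might call the system weak when one strong barrier had replaced another. Whether our strain does this needs testing.

So I'll inactivate only the endonuclease, and divide that mutant's transformants per microgram by the wild type's, using plasmid with unprotected sites. I'll also give the whole-locus mutant the same plasmid prepared from DH5α, from the wild type and from itself. A strong preference for its own would suggest methylation-dependent restriction. Then I'll express the methyltransferase alone while growing its competent cells, beside an empty-vector control. If that silences a second barrier, methylated plasmid should transform better, and the mutant's own should do as before.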